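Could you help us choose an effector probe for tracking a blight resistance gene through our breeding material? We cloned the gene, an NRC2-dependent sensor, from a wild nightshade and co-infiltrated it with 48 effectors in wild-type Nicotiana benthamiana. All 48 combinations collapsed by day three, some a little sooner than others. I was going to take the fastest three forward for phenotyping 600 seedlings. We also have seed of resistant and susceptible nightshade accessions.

Hold off on those three. Your sensor may be activating N. benthamiana's own NRC helpers without an effector, in which case speed of collapse will not identify a useful probe. A weaker promoter may not cure this. I would check the helpers and, if necessary, replace them.

1. Infiltrate the sensor alone into wild-type and nrc2/3/4 plants. If only wild type dies, the resident helpers are implicated. Use the knockout from then on, since supplying another helper would not remove them.

2. Clone the nightshade NRCs and their N. benthamiana counterparts under 35S. Express each in the knockout with and without your sensor. Look for one that leaves tissue healthy in both cases, trying nightshade NRC2 first. Even a donor helper can cause unwanted death, and the evidence for this approach is narrow, so let this pilot decide.

3. Show that the chosen helper supports death with a known compatible sensor and effector. Otherwise, its silence could just mean a broken construct.

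4. If your nightshade tolerates agroinfiltration, put the 48 effectors into both accessions. Keep those that kill only the resistant one. Helper replacement is best supported for shortlists like this.

5. Deliver sensor, chosen helper and one effector together in each knockout test spot. Begin at an OD600 of 0.2 and score after three days. Include sensor plus helper as the negative control and the known pair plus helper as the positive control.

6. Retest hits with an unrelated sensor and the same helper, which should give no death. You can also co-express your sensor and each hit in the susceptible nightshade.

7. Infect stable transformants to confirm that the gene protects, because responses to overexpressed effectors do not establish resistance.

Finally, check that the response to your chosen probe follows the gene in a few plants of known genotype before committing all 600 seedlings.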